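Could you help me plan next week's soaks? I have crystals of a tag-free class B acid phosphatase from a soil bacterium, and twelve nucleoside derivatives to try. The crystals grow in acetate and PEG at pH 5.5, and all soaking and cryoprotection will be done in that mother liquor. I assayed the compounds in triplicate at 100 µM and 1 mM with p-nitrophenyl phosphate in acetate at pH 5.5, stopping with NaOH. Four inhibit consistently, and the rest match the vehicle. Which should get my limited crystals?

Give the crystals to the four inhibitors. I would ask for another screen if you were soaking at a different pH or had yet to choose conditions, because inhibition of these enzymes can be weak or hidden in acid and clear at pH 8. Your assay and your soaks are both at pH 5.5, so you already have the relevant measurement.

Here is my plan.

1. Order the four by their blank-subtracted rate as a fraction of the vehicle rate, with the lowest first.
2. Staying at pH 5.5, measure Km and vary both substrate (S) and inhibitor (I). Fit v = Vmax·S/[Km(1 + I/Ki) + S], and compare it with other inhibition models before trusting Ki.
3. Check that each compound dissolves in the mother liquor without moving its pH.
4. Soak the strongest first, well above its Ki if solubility allows, and keep an unsoaked crystal for comparison.

Inhibition does not guarantee ligand density, since crystal packing may block access. Save a few crystals for the runners-up, and leave the other eight compounds out of this round.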